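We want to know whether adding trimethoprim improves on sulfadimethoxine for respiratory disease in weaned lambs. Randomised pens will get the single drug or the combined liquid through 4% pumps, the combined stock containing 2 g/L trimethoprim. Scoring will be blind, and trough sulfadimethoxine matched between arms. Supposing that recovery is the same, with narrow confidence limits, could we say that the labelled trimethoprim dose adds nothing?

Your arms differ by one ingredient, and its delivery is taken on trust from its partner's. Wherever a blend is held concentrated and then piped, the harder component to dissolve may fail to finish the trip, leaving two treatments almost identical.

Trimethoprim from stock like yours can arrive at about 5% of target despite good sulfadimethoxine levels and a normal-looking tank, probably through precipitation. A tie might therefore mean that you had compared sulfadimethoxine with itself.

To say anything about that dose, you must show that the lambs drank it. Assay each drug at several troughs before stock changes and about 1, 4, 8 and 12 hours afterwards, and calculate separate doses from water intake. Take plasma too, because even swallowed trimethoprim barely reaches the blood in weaned lambs. Without its own trough assay, report the trimethoprim dose as "not determined".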